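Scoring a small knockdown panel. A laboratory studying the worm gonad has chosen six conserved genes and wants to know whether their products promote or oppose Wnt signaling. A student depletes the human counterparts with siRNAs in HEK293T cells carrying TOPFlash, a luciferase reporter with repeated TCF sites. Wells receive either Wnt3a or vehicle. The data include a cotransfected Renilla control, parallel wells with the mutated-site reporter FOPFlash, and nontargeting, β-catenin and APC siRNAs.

A hasty ranking by raw light output would mistake poor transfection or cell loss for weaker signaling. Normalization is the main task in this experiment.

Readers who know the worm gonad may also worry about direction. In the L4 uterus and spermatheca, multicopy POPTOP can increase with nuclear POP-1, and loss of the activator LIT-1 raises it two- to threefold. Genes scored there need POP-1 localization and an independent fate assay before classification. Laboratories differ on this effect, so anyone using that tissue should test a lit-1 mutant themselves.

These measurements, however, come from human cells. They contain no POPTOP array, and Wnt3a activates their reporter by stabilizing β-catenin, without relying on the worm's POP-1 export step. The standard analysis applies.

1. Subtract blank readings, then divide firefly by Renilla luminescence for each well. Flag wells with very low Renilla, which may reflect toxicity or failed transfection.
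2. Divide each ratio by the mean for nontargeting siRNA under the same treatment on the same plate.
3. Process FOPFlash identically. A comparable change in both reporters suggests an effect unrelated to TCF binding.
4. Confirm that Wnt3a induces TOPFlash, that β-catenin depletion blunts the induction, and that APC depletion raises basal activity.
5. Compare log fold changes across independent transfections, setting cutoffs from control variability. Require agreement between at least two siRNAs per gene.
6. Call a gene a candidate activator if its depletion specifically lowers TOPFlash, and a candidate inhibitor if its depletion specifically raises it.

The student can report these assignments without adding TCF imaging or cell fate counts. They describe the human genes in this cell line, and the roles of the worm counterparts remain a separate question.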